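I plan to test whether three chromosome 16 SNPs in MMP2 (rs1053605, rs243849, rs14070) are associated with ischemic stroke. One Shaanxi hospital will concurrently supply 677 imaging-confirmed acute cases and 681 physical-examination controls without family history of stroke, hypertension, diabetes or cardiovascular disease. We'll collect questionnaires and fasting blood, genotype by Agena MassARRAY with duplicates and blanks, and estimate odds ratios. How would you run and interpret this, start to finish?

I have about 1,350 alleles per group, so at minor allele frequencies of 10 to 30%, the standard error of a log odds ratio is roughly 0.13 to 0.08. Allowing for three tests, that gives good power for odds ratios of about 1.3 to 1.5, my yardstick for any bias.

Could age, sex, smoking or drinking produce that much? They may differ considerably between groups, but confounding also requires them to track genotype. Turning 25% into 31% allele frequency would take a strong link, which is implausible for these autosomal variants in one regional population of similar ancestry.

I also wonder about the unusually healthy controls. If an allele raised hypertension odds by 1.2, excluding a hypertensive 40% of people would inflate the stroke odds ratio by roughly 1.08, and screening on family history alone would do less. That could colour a marginal result, but is unlikely to create a clear one.

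I would go ahead, recording ancestry, risk factors and stroke subtype, and recruiting controls of similar age and sex. I'd extract DNA from EDTA blood, mix cases and controls across plates, inspect genotype clusters, and require clean blanks, call rates above 95%, duplicate agreement above 99% and Hardy-Weinberg fit in controls. Then I'd fit additive logistic models adjusted for age, sex, smoking and drinking, using p below 0.017 and checking linkage disequilibrium between the SNPs. I would read a positive result as an association at the locus, possibly slightly inflated by control selection and needing replication. A null would argue against large effects while leaving small ones open.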